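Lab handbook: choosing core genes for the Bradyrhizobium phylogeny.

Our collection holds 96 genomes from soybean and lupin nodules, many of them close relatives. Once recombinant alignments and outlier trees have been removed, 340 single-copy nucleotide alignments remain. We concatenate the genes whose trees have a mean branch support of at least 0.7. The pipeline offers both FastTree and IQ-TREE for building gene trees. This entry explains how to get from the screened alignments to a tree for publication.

FastTree's SH-like supports run much higher than IQ-TREE's SH-aLRT supports, even on a common 0–1 scale. A cutoff that rejects about half the genes under IQ-TREE can pass nearly all under FastTree.

1. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one gene per core, because 0.7 is a starting point suited to IQ-TREE. Allow roughly five times FastTree's runtime.
2. Average all internal supports and divide by 100. Include zeros, since omitting them flatters unresolved trees.
3. Plot the scores and count the genes reaching 0.7, so that an inactive filter gets noticed.
4. If FastTree is unavoidable, score about 50 representative genes with both programs and choose the FastTree cutoff that best matches IQ-TREE's decisions. This recalibration is untested, so verify it on other genes.
5. Analyse the concatenation in IQ-TREE with model selection and several independent searches, since one search can stall at a local optimum.
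6. Compare with the tree from all 340 genes, because filtering may not improve accuracy. Report the program, model, cutoff and retained fraction.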